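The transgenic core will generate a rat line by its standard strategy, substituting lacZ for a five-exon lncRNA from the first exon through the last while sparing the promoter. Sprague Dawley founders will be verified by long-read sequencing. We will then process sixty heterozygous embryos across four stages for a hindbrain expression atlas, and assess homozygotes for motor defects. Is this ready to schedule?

Review: The plan moves straight from confirming a construct's structure to trusting its behaviour. Sequencing establishes that the intended DNA is gone, but cannot tell whether some of it was needed to express what took its place. In these rats, that DNA includes the entire first intron. Should it matter, the atlas would omit real expression domains, and a convincing motor defect would lend the omissions false authority.

A good null is not necessarily a good reporter. In the mouse, Hotair alleles starting in exon 1 and exon 2 cause the same vertebral change, yet only the smaller, exon 2 replacement shows where the RNA is made, perhaps because it spares regulatory or splicing elements. Exon 1 designs commonly work, and your rat gene may be fine, but this allele has no record yet.

I would make the atlas conditional on a pilot. At a stage when the RNA is expressed, stain about five heterozygotes for up to 24 hours with wild-type littermates and proven lacZ tissue, and compare them with in situ hybridization on matched wild types. Proceed if the patterns agree. If heterozygotes are blank despite detectable RNA and a stained control, keep the line for motor testing, and build the atlas by hybridization or with a validated exon 2 allele.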